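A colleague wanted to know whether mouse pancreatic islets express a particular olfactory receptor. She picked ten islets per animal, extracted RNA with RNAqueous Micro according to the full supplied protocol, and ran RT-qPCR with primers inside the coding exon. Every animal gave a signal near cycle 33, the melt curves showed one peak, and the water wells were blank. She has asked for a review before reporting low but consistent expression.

Reporting this now could mistake genomic DNA for receptor mRNA. RNAqueous Micro's DNase can leave DNA behind, sometimes even after a second digest, and water wells cannot reveal it. She should run 2 ng of RNA without reverse transcription against a multicopy repeat, which catches otherwise invisible residue, and a reference gene whose primers amplify DNA. Weak repeat signal alone means traces, whereas gene amplification calls for digestion and retesting. For new samples, I recommend RNeasy Plus Micro, whose gDNA Eliminator column usually leaves only traces from small inputs. That preference rests on limited zebrafish evidence, so she should test those extracts too.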